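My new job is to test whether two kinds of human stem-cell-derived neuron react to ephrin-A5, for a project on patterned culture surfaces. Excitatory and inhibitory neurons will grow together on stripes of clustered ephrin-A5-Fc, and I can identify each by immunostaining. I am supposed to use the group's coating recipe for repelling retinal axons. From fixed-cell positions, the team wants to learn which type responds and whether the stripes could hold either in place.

The main decision is the coating strength. Repelling retinal axons shows that the protein is active, but not that there is enough for either of my cell types. In embryonic mouse forebrain cultures, 10 µg/mL EphB1-Fc with 30 µg/mL clustering antibody repels presumptive interneurons and leaves striatal neurons evenly scattered. At 50 µg/mL with 80 µg/mL antibody, most striatal neurons sit on the stripes. Nobody should assume the same for ephrin-A5 and human cells, so I need to check.

First, I'll lay out a dose series, with the house recipe and stronger coatings side by side. I'll increase ligand and antibody together, without assuming that fivefold is enough.

Second, I'll give every coating its own Fc-only stripes, at the same molarity and with the same antibody concentration. A control for the weakest mix says little about what a heavy protein layer does.

Third, I'll keep plating density and culture time constant, then fix, stain and score each type separately. Pooling could hide one type gathering while the other leaves.

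Fourth, I'll divide each type's fraction on the stripes by the stripes' share of the area. One means even, less means avoidance, and more means accumulation.

Fifth, if a type stays even everywhere, I'll record no preference at the doses tried and compare a downstream signal on and off the stripes. The mouse striatal neurons have less phosphorylated Src on the weaker stripes despite their even spread, though I must check which signal suits my cells.

Sixth, if a type accumulates, I'll test motility separately, for example by comparing migration with soluble ligand against Fc alone. Shorter distances would show reduced migration, but wouldn't explain the gathering, which could reflect selective adhesion.

Finally, if a preference appears only on a stronger coating, its control decides the matter. If that shifts too, I'll suspect an artefact. If it stays even, I'll take that coating forward.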